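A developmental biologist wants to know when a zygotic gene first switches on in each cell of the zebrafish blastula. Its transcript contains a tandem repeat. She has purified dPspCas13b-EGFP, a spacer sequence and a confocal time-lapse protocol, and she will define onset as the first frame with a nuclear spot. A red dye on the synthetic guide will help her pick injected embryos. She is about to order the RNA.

Question 1. Which guide design will support a trustworthy onset time?

She should order 5′-Cy3-spacer-repeat-3′-OH and state that the direct repeat stays unmodified. The free spacer end of a PspCas13b guide is 5′, and Cy3 there raises signal-to-noise, which should help reveal faint early sites. She may also add 2′-O-methyl phosphorothioate to the first three spacer nucleotides.

Question 2. Why would the more convenient of the two dye positions not always do?

The 3′ end belongs to the repeat that the protein recognizes. Cy3 in that position can eliminate labeling, probably by disturbing folding or recognition. Her embryos could glow red yet show no transcription sites, making an active gene look silent. Dye fluorescence proves only delivery.

Question 3. What should she check before assigning times?

The evidence against repeat-end dyes comes from a single design, and any new guide needs testing. She should pilot hers alongside unmodified and non-targeting guides, score nuclear spots in the EGFP channel and exclude large nucleolar aggregates. Single-molecule FISH at matching stages will show whether she is missing early transcription.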